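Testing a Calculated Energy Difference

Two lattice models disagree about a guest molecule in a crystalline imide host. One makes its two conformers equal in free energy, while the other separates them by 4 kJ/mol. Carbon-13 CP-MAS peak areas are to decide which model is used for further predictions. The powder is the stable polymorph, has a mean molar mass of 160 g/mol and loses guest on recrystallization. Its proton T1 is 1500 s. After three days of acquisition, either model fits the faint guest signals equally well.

The choice of model depends on a population ratio, and this spectrum is too noisy to supply one. Three days allow only about 130 scans. The remedy is to mill the powder vigorously with dry copper(II) chloride, which can shorten T1 about a thousandfold and still preserve the crystal form. That corresponds to some thirty times the signal-to-noise in equal time.

Do not reject the treatment on the strength of the spin-diffusion estimate T1 ≈ R²/(π²D), where D is the diffusion coefficient. The domain radius R is usually guessed, and a fivefold error in it becomes a twenty-fivefold error in T1.

Begin by setting aside untreated material and collecting its powder pattern. Weigh out anhydrous CuCl2 equal to the sample mass × (134.45/M) × x/(1 − x), where M is the mean molar mass and x = 0.016. For 150 mg of this solid, that is about 2.0 mg. Run the ball mill at 30 Hz for half an hour with no solvent.

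Next, compare diffraction patterns. Extra phases, a halo or displaced reflections call for a new portion and gentler conditions. Determine T1 by saturation recovery with logarithmic delays between 0.01 and 30 s, plus several far longer ones. A slow component calls for more milling or copper, followed by fresh checks of structure and linewidth. Then acquire overnight at a recycle delay of 1.3 × T1.

Fit the same carbon site in both conformers. If the populations p are equilibrated, G₂ − G₁ = −(2.48 kJ/mol) × ln(p₂/p₁) at 298 K, so the models predict 50:50 and about 83:17. Before choosing, check the ratio independently, for example by refining an undoped crystal, because matching powder patterns cannot prove that the populations survived.

The recipe has little testing behind it. It may fail for metastable, solvated, easily amorphized or copper-reactive solids.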